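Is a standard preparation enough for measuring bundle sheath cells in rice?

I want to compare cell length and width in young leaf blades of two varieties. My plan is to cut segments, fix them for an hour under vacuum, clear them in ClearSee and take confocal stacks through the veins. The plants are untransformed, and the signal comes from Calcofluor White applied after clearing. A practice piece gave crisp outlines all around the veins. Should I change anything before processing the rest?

Process both varieties just as you did the practice piece, staining after clearing. Your usual preparation suits this measurement.

Short fixation becomes a problem when a fluorescent protein must survive ClearSee. In rice blades, mClover3 then requires a scraped surface and three hours under cycled vacuum, whereas mTurquoise2, mKOκ and tdTomato manage with 1.5 hours, and mNeonGreen is poorly retained even with scraping or an overnight fix. Your plants contain no such reporter. Calcofluor White binds cell walls and is added afterwards, so you have no protein signal to protect by scraping or fixing longer.

1. Sample the same leaf number and position along the blade from several plants of each variety.
2. Cut 5 mm segments into freshly made 4% formaldehyde with 0.1% Silwet L-77, and give them your hour under vacuum at room temperature.
3. Rinse in phosphate-buffered saline for one minute, and repeat the rinse.
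4. Move them to ClearSee, containing 10% xylitol, 15% sodium deoxycholate and 25% urea by weight per volume. Rock gently at room temperature and change the solution at intervals of one to three days. Young blades should be ready in about four days.
5. Stain and wash using the concentration and timing that worked on your practice piece.
6. Mount in ClearSee with a spacer so that the coverslip does not squash the cells. Excite at 405 nm, collect the blue emission and avoid saturating the walls.
7. Measure cells whose outlines lie completely within the stack, using the same class of vein throughout.
8. Average the measurements within each plant, and compare varieties with plants as the replicates.

The crisp outlines around your veins already show that dye and light reach the depth you need, so go ahead with the batch.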